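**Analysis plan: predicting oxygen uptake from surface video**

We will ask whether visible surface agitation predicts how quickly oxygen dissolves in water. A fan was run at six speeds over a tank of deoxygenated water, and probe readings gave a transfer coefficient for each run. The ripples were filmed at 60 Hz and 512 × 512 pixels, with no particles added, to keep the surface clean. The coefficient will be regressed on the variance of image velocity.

The conventional choice, KLT tracking with a 31-pixel window and three pyramid levels, can mistake one ripple for another. The resulting jumps would inflate our predictor and distort the regression.

We will therefore use a 129 × 129 window, spanning many ripples, and a single level, restricting matches to the vicinity. The forward-backward tolerance will be 8 pixels, as 0.25 could exclude most trajectories.

Minimum-eigenvalue features will be seeded at many interval midpoints and followed for 32 frames in either direction. Velocities will be frame-to-frame displacements, centered on the mean of all trajectories in the run. Each run will supply one variance to the regression, since overlapping windows are not independent.

Because the benefit of these settings has not been quantified, we will first inspect overlays, isolated spikes and retention at widths of 31, 65 and 129. A smaller width will be adopted only if jumps are no more frequent, and another level only if true motion escapes tracking.

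We will report that spatial averaging and track loss probably lower the variance.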